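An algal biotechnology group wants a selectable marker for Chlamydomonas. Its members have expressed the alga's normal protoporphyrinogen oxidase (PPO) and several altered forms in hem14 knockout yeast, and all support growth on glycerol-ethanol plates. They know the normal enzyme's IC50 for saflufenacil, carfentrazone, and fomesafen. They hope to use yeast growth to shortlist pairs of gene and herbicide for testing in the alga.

Most people would first add a few times each IC50 to their standard agar.

**Question 1. Why might that fail?**

Even the normal strain would probably grow. Inhibiting yeast can take several hundred times the IC50, and the best pH depends on the compound. Moving from pH 6 to pH 3 makes saflufenacil more effective and carfentrazone less so.

**Question 2. How should the group choose its plates?**

It should challenge the normal strain at both pH values with doubling doses, centered on 500 µM for saflufenacil and 100 µM for carfentrazone. These figures come from a single plant enzyme and may not transfer. For each compound, it should keep the pH and dose that almost eliminate growth, then test about four independent cultures per candidate against herbicide-free plates of equal pH and solvent content.

**Question 3. If every strain grows on fomesafen, are they all resistant?**

That does not follow. Fomesafen can inhibit purified PPO strongly yet spare yeast at 500 µM at either pH. The group should test that compound directly on the enzymes.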